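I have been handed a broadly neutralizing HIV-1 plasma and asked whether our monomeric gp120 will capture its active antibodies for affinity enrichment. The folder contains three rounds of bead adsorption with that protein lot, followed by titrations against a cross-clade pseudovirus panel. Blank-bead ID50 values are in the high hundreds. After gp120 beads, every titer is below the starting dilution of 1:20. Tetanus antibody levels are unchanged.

Most people would divide control ID50 by treated ID50, count ratios above two as depletion, and proceed with the protein that worked. I see no reason to do otherwise.

I would hesitate if neutralization had stayed behind and someone wanted to exclude the N332 supersite on that basis. Antibodies to that site sometimes escape monomer adsorption. How often is unsettled between labs, so a mapping project should check adsorption against single and double glycan knockouts in several backgrounds.

Here, however, no measurable activity stayed behind. Using 20 as the upper bound for the treated titers, every ratio is well above ten. The unchanged tetanus antibodies argue against general IgG loss. I have no resistant fraction to explain, and my question is about capture, which adsorption measures directly.

I will use the same gp120 lot for enrichment, bring the eluate promptly to neutral pH, and titrate input, flow-through and eluate to check recovery. I will label the product as gp120-binding antibodies, leaving its epitope unassigned.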